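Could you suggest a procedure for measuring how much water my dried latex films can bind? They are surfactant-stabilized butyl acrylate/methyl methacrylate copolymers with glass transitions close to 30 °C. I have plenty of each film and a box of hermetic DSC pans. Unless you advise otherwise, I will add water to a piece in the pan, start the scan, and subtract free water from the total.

Your subtraction is fine, but give the films about a week under excess water first. Uptake takes days, so starting immediately gives roughly 15–50% less bound water than soaking does, and no freezing bound water peak.

Obtain total water by weighing each piece before immersion and at loading. Cool from 60 to −60 °C at 5 °C/min. Use the peak near −20 °C for free water; the one near −45 °C is freezing bound water. Then subtract as planned and quote the immersion time with every value.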